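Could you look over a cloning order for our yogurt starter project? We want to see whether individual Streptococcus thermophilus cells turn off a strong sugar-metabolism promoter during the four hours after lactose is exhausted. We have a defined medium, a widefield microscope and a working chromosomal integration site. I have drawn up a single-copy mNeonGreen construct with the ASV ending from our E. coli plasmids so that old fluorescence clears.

Order an LDD version too, built on your species' own full ssrA tag. In the related S. pyogenes, ASV makes single-copy mNeonGreen almost invisible by widefield, whereas supposedly stable LDD stays visible and roughly halves within three hours of blocking translation.

That may not transfer to your starter, so test both. First image growing cells beside a promoterless control at the same site, and reject any variant you cannot clearly see. Then block translation and follow background-subtracted fluorescence for four hours. Keep the mildest tag that fades enough within that window.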